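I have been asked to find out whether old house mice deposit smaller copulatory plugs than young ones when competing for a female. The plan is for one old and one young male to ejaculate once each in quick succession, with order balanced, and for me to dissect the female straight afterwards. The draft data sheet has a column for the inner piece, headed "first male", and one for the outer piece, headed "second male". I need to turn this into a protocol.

Those headings assume something that fails in bank voles. There, first-male material stays through the second ejaculation, and a mixed plug that splits has both males' protein in its cervical piece and only the second male's behind. The deposits presumably fuse and then fracture away from the join. Unbroken plugs can be mixed too. Mice might behave differently, but I need to check origin before treating position as ownership.

Labelling is one reasonable way to check. For at least 40 days, one male per pair gets a diet in which half the lysine is carbon-13 labelled, while his rival gets the matching unlabelled diet. I'll confirm full labelling in single matings. Then I'll digest both ends of every plug or piece with trypsin and measure the heavy (H) and light (L) signals of an abundant plug peptide with one lysine by mass spectrometry. The labelled male's share is H / [0.5(H + L)], which I'll cross-check on other peptides. That describes the protein sampled, so I can't multiply it by plug weight to get his contribution.

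Plugs confirmed as one male's get weighed and assigned. For mixed plugs, both males' masses go down as missing, although I'll report the count and keep them in any retention analysis.

I also need a separate measure of plug size. Single matings after at least seven days' rest give plugs of known origin. If their weights rise with seminal vesicle mass in our mice, gland mass can serve as an index. Neither tells me what a male put into a mixed plug.

If we can only use unlabelled males, I'll first analyse with split plugs assigned by position, then without them, reporting exclusions and marking retention unconfirmed. Sorting by eye may not help, and it lets intact mixtures through. Disagreement would send me to single matings or labelling.

Since we haven't started, I'll order the diets now and relabel the columns by location alone.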